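An early change can exaggerate success when the desired outcome requires further changes that lag or fail. A drug may halt a juvenile liver fluke's movement, for example, while its membranes and enzymes keep working for days. Stillness is easier to achieve than death, so a tally of motionless parasites overstates killing, and death needs a separate test.

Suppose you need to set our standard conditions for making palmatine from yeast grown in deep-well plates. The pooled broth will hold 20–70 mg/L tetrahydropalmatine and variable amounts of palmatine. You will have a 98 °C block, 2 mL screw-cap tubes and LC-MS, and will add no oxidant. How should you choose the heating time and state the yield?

Substrate loss corresponds to the fluke's stillness: it comes at the first step, well before the four-electron oxidation is complete. Stopping there makes unfinished material, probably partly oxidized intermediates, look degraded. A paralysed fluke may never die of the drug, but this material often does become product, which can increase about fourfold between 4 and 36 hours.

1. Measure substrate and palmatine before heating.
2. Heat replicate capped aliquots with equal air headspace, sampling at 4, 12, 24, 36 and 48 hours.
3. Choose the time after which palmatine shows no rise beyond replicate error over many hours.
4. Subtract initial palmatine from the plateau value and divide by initial substrate, using molar concentrations. Quote this measured yield, since broths range from about a third to 80%.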